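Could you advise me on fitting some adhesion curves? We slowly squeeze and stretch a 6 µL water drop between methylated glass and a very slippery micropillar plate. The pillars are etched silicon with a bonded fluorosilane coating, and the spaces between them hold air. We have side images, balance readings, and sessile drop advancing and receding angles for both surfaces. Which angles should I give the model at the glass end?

Use the advancing and receding angles you already have. They become unreliable when the opposite plate is infused with oil, which can travel over the bridge and form a pinning ridge on the glass. That can roughly double the angle range and erase the plateaus. Your pillars hold air and their coating is bonded, so there is no oil to travel, and the usual treatment applies.

1. Extract the contact radius and angle at each plate in every frame.
2. Hold each radius fixed in the model while its angle lies between that surface's receding and advancing values.
3. When stretching brings the angle down to the receding value, hold it there and let the radius shrink. On compression, let the radius grow once the advancing value is reached.
4. Calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), using water's ordinary surface tension γ and the contact radius R, angle θ and signed principal curvature radii at the glass.

Compare this with the balance readings. You should see an angle plateau wherever the contact line on the glass is moving steadily.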